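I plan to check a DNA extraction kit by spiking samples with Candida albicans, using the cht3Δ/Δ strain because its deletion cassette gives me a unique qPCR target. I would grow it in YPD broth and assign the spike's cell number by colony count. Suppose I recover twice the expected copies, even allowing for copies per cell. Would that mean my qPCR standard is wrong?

My spike is the first suspect. This mutant clusters in YPD broth, so one colony can represent several cells' DNA. I will compare cells per particle with its parent microscopically. If it clusters, I will try Winge agar, where it shows no evident defect at 30°C: 24 hours, a 14-hour restreak, then collection, washing and resuspension in PBS. I will rescore both strains, using broth-grown mutant as the clustering control. If clusters remain, I will multiply colony counts by mean cells per particle before judging the standard.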